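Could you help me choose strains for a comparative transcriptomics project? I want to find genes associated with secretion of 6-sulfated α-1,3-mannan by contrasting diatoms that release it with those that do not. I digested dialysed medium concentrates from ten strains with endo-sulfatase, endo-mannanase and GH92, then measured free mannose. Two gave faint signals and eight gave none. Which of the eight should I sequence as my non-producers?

Do not choose yet, because any of the eight could be a producer, and mislabelling it would obscure the genes you want. Dialysed exudate can completely suppress these enzymes, so those results are inconclusive. Reclassify all ten strains as follows.

1. Enrich the mannan by anion exchange, which is the step that matters most. Load about 200 mL of filtered medium, wash with 1.35 M NaCl, elute with 2.5 M and desalt. Adjust those cuts for each strain after finding its mannose-rich salt fractions by acid hydrolysis.

2. Repeat the digestion with an undigested control. Your enzymes mainly release mannose-6-sulfate, so include an exo-acting mannose-6-sulfate sulfatase before the mannose assay.

3. Spike each negative eluate and a buffer sample with equal amounts of pure mannan. The interference is poorly characterised, and this tests it directly in your material. Purify further wherever the eluate responds less.

Select your comparison group only from strains that remain negative and recover the spike well. Bear in mind that they might still secrete mannans with other structures.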